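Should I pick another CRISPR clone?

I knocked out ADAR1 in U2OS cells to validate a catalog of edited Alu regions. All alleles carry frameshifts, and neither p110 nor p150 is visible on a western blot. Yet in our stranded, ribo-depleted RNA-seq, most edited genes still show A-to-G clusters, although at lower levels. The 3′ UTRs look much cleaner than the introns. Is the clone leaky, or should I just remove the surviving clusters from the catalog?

Keep both the clone and the clusters for now. Your pattern fits ADAR2, a nuclear enzyme that can preserve close to half of clustered editing even outside neural cells, across many transcripts and especially in introns. Another ADAR1 clone would probably look the same, and removing survivors would discard real editing.

Delete ADAR2 in this clone and sequence it the same way. Recount your wild-type regions in all three genotypes as E = G/(A+G), skipping those with poor coverage. Retain a cluster if the double knockout leaves no more than 15% of its wild-type E. Reject it if E barely moves, and flag anything between as ambiguous.

Your current clone then gives the ADAR1-dependent share, [E(wild type) − E(single)]/[E(wild type) − E(double)]. Calculate this separately for introns and UTRs.

Not every lab sees a large residual, so test this explanation by calling clusters afresh in both knockouts. A-to-G should exceed the C-to-T and G-to-A controls only in the single knockout. Until then, survivors remain unresolved unless variants or misalignment explain them.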